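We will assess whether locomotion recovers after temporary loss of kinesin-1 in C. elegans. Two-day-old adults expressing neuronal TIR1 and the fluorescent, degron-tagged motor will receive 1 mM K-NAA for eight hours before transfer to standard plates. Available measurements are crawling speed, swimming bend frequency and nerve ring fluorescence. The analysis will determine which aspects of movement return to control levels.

Transfer will not be assumed to mark peak impairment, because behaviours lag protein loss unequally and depletion outlasts exposure. We will first estimate each behaviour's onset during 1 to 24 hours of continuous auxin, matching ages at testing. A behaviour whose onset exceeds eight hours, but precedes the return of fluorescence, will be flagged as liable to decline during washout even if the other improves. Both will be compared with age-matched controls at 0, 24 and 48 hours after transfer and classified separately as unaffected, recovering, persistently impaired or delayed in onset.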